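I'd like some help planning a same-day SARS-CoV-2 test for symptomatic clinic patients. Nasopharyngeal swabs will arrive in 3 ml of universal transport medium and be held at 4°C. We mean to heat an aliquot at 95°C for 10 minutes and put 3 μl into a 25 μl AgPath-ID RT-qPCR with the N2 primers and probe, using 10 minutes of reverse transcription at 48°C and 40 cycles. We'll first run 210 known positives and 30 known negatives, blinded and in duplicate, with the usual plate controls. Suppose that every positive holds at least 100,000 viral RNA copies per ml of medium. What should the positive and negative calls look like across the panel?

I'll start with how much target reaches the tube. At 100,000 copies per ml, 3 μl carries 300 copies, and N2 normally detects around five to ten per reaction reliably. Even the weakest positive therefore has a margin of roughly thirtyfold or more. I'd expect it at roughly Ct 30 to 33 with clean template, and random sampling won't produce empty wells at that input.

My first concern is that, without extraction, mucus, salts and other inhibitors go straight into the reaction. To lose a sample, they would have to cost about five cycles or more. But the swab has already been diluted into 3 ml, the medium makes up only 12% of the reaction, and heating denatures many protein inhibitors. A delay of a cycle or two is plausible, while complete failure should be confined to the odd very bloody or viscous specimen. Guanidine-based medium would be another matter, but ordinary universal transport medium contains none.

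Next I wonder about RNA damage, since heating opens the virions and some RNases survive it. During cold storage the genome is largely protected inside particles, and afterwards N2 needs only about 70 intact bases, so it tolerates considerable fragmentation. Well over 90% of the targets would have to disappear to threaten a call. That is unlikely if the heated aliquots go onto ice and are plated promptly.

So I expect all or very nearly all 210 positives to be called positive in both duplicates, and all 30 negatives to stay negative through 40 cycles. Ct values will probably run a few cycles later than with extracted RNA, reflecting the smaller effective input and mild inhibition. I'd go ahead as planned, bearing in mind that this panel establishes performance at 100,000 copies per ml and above, and sensitivity will fall in much weaker specimens.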